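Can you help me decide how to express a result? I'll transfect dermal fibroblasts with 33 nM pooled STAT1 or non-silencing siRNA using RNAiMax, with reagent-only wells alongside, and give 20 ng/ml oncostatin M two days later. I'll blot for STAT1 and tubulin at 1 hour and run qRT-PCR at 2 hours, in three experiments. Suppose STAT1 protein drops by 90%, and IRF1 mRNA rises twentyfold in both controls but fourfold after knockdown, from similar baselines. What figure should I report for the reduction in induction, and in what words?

The arithmetic depends on whether you subtract the baseline. Your stimulated level falls from 20 to 4, an 80% reduction. Induction is the rise above baseline, which falls from 19 to 3, an 84% reduction. Your similar baselines make that comparison fair.

I did consider whether the siRNA could weaken oncostatin M signalling generally, for instance by suppressing STAT3. It would have to do so substantially to explain this much loss. That is unlikely, because siRNA targeting depends on nucleotide sequence rather than protein relatedness, and IRF1 is a classic direct STAT1 target whose response fits your 90% knockdown. The matching controls also argue against an effect of transfection itself. A phospho-STAT3 blot on your 1-hour lysates would be an easy check, but I would expect that signal to be preserved.

I would report about 84%, calculated against the non-silencing control in each experiment and given with its spread. You could write: "STAT1 knockdown reduced oncostatin M-induced IRF1 mRNA expression at 2 hours from 20-fold to 4-fold, an approximately 84% reduction in the increase above baseline relative to non-silencing siRNA." You can call the response largely STAT1-dependent, but avoid calling the remainder STAT1-independent, since a tenth of the protein is still there.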